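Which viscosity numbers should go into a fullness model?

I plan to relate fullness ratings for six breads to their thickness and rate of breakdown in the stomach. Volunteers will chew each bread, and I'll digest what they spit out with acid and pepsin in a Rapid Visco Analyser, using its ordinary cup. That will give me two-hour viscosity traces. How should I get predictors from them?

Best answer: Your predictors depend on good mixing. The paddle drags chewed bread around the smooth cup and mixes it poorly, although reports are only passing and the error's size is unknown.

Stop a pilot of each bread early and look for a lump riding the paddle. If any drags, attach three evenly spaced vertical plastic strips (1 × 1 × 50 mm) inside the cup, leaving about 1 mm clearance. Confirm mixing and run every bread that way.

Expect spikes. They may be fragments catching, so their duration only hints at breakdown speed. Use final viscosity as a comparative predictor.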